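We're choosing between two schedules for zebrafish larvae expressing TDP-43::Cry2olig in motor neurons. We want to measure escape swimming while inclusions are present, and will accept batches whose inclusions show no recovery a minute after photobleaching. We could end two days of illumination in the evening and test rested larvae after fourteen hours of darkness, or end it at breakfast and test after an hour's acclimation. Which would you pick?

The first schedule asks a one-minute measurement to predict a whole night. A window long enough to reveal rapid change will make leisurely change look like none at all. Prion researchers face this with infected brain slices from normal mice, which seem spared on a timetable taken from faster, engineered tissue but lose neurons weeks later.

Your bleaching test is timed for rapidly exchanging clusters, and could pass inclusions that disperse over hours. Normal swimming next morning might then persuade you that they do no harm.

In worm neurons, TDP-43::Cry2olig inclusions can show no recovery after six hours of darkness and nevertheless dissolve at around twelve, with the signal eventually mainly nuclear again. Other labs' results are mixed, and for your fish this is only a suspicion, since their inclusions may last longer. Settle it by counting at lights-off and at 1, 6, 12, 16 and 24 hours against unilluminated siblings. Use different larvae each time, because blue imaging light can restart clustering. I'd pick the breakfast schedule, keep testing within the period when counts hold steady, and image siblings during the assay.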